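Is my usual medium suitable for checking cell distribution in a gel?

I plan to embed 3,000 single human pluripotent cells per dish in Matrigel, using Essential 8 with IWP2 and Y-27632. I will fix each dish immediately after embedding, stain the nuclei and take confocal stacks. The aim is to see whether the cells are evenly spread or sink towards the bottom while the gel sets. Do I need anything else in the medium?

Your medium is fine for this. Trouble arises when sparse cells are cultured onward in that gel and medium, because they die despite Y-27632. For day-5 colony counts you would add 1% human serum albumin and compare against dishes without it, since labs see different results. You are fixing immediately after embedding, however, so survival over the following days cannot alter the positions you record. Keep the mixing and setting time consistent between dishes, and go ahead with the medium you planned.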